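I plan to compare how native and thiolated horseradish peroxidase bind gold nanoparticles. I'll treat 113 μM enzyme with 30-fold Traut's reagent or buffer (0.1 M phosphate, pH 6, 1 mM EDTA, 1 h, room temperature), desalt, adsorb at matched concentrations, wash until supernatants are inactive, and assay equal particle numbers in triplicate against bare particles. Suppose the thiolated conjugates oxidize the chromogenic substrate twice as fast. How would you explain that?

Most likely the thiolated conjugates carry more active enzyme, roughly twice as much per particle. Added thiols can form gold–sulfur bonds, so the enzyme is better captured and retained through washing. Native peroxidase has all its cysteines tied up in disulfides and relies on weaker adsorption.

Could thiolation have made the enzyme itself faster? It would need to roughly double turnover to explain this, and that is implausible. Peroxidase has only six lysines, with about three readily accessible, and Traut's reagent is sluggish at pH 6, so modification will be light. The reagent also preserves the positive charge, while four disulfides brace the fold. This enzyme routinely tolerates lysine coupling, and any damage would tend to slow it, working against the difference you see.

Your inactive washes rule out free enzyme, and the bare particles account for catalysis by gold. I'd report that thiolation doubles the immobilized activity per particle, probably through higher loading, although better orientation or less unfolding on the surface could supply part of the gain.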